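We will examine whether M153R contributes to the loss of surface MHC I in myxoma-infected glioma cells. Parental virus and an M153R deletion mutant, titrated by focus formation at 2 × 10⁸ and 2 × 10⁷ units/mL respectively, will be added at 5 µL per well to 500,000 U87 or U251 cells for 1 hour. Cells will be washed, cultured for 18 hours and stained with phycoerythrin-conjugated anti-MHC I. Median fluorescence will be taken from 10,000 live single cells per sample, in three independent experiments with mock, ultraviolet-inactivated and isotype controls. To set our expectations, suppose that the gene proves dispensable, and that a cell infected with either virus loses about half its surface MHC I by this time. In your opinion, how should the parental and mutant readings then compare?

The reading depends on both the MHC I lost per infected cell and the fraction of cells infected. Five microlitres of parental stock delivers 10⁶ focus-forming units to 500,000 cells, a multiplicity of 2. The same volume of mutant delivers 10⁵ units, a multiplicity of 0.2. If the titres carry over to these lines, Poisson statistics predict about 86% and 18% infected cells respectively. Incomplete adsorption in one hour would lower both figures without removing the imbalance.

That difference matters because the median is taken across all live cells. In the parental sample, the middle cell is infected and has lost about half its MHC I. In the mutant sample, it is uninfected. Secondary spread would have to carry the mutant from under a fifth to well over half of the cells, and then allow time for MHC I loss. This is unlikely within 18 hours, since washing removes free inoculum and the first replication cycle takes much of that period.

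The inoculum also brings cell debris and possibly cytokines, which could alter MHC I in bystanders. The ultraviolet controls help reveal this, and it is probably small beside the dose effect. Harvesting and staining are shared between samples, while live gating does nothing to separate infected from uninfected cells. None of the controls corrects the unequal infection.

The parental median should therefore fall to roughly 50–60% of mock, while the mutant stays at roughly 90–100%, perhaps with a small dim shoulder. This would look like rescue by deleting M153R even though the gene is dispensable. The multiplicities should be matched, using 50 µL of mutant against 5 µL of parental virus in equal final volumes, or preferably about 5 units per cell for both. With comparable infection confirmed by a viral antigen or reporter, and MHC I measured in infected cells, both should read about half of mock.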